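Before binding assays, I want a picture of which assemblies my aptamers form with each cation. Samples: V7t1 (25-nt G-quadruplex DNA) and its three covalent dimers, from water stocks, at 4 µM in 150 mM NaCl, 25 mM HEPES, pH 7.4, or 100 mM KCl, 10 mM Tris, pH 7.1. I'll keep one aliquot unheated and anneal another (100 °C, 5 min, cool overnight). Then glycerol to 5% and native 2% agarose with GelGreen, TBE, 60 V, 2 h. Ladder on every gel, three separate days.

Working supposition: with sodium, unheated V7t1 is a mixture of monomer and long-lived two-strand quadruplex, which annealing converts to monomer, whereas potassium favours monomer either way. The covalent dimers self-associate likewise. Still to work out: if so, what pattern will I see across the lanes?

I first picture the sizes involved. V7t1 monomer has 25 nucleotides and its two-strand assembly has 50. A single covalent dimer also has about 50, plus its linker, while two associated copies have about 100. Agarose at 2% separates such small species only modestly, but a doubling should be visible. Since folding affects mobility, I would use the ladder to align gels and compare neighbouring lanes to assign species.

Could the assemblies change once they enter TBE, which supplies essentially none of their stabilizing cation? A rapidly exchanging complex could dissociate or smear. However, the supposed two-strand form is long-lived, and quadruplexes hold their channel ions much more tightly than their surrounding counterions. Erasing the pattern would require most of it to dissociate during a mild two-hour run, so some trailing seems likelier than its disappearance.

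I also notice that HEPES and Tris change along with the metal. To account for the pattern, they would have to rival specific coordination within the quadruplex channel. Neither fits there, and their weak external interactions at 10 to 25 mM should matter little beside 100 to 150 mM salt. The heated and unheated sodium samples also share a buffer, so that comparison is unaffected.

If the supposition holds, I expect unheated V7t1 in sodium to give two bands, a fast monomer and a slower two-strand species. Annealing should leave just the fast band, and both potassium lanes should show one band at about that position. Each covalent dimer, unheated in sodium, should give a band near the slower V7t1 band, plus a still slower band and possibly a tail of larger assemblies. After annealing in sodium, and under either treatment in potassium, each should give mainly its single-molecule band, roughly level with two-strand V7t1, with small shifts from linker and fold.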